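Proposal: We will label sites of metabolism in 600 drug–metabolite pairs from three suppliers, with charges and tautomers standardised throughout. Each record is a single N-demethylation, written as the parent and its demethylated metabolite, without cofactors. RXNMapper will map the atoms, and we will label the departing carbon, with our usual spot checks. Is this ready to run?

Review: Mixed suppliers often mean mismatched drawing conventions, but your standardisation covers that. More interesting is that a program must trace origins from an incomplete record. When something in the output has no listed source, such a program may borrow one. That is probably why RXNMapper gives fewer exact labels than maximum common substructure alignment on metabolic pairs generally, although LocalMapper keeps level. In a hydroxylation, it can assign an existing oxygen to the new hydroxyl.

That error needs an added atom, however. Every heavy atom in a demethylated metabolite comes from the parent, so the omitted cofactors leave nothing to account for. Run the mapping as proposed, label the methyl carbon that leaves, and keep your usual spot checks.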